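How far can you trust a number measured on something else?

Plant protocols collect vacuole membranes above a light sucrose layer, because in familiar species they float there. In shoots of the succulent Salicornia bigelovii they are denser, possibly from a high protein content, and most would sink past the collection point.

Bacterial engineers rank start codons by the expression each gives in a reporter gene. On another gene the strengths can shift severalfold and change order, probably through RNA folding and nearby alternative starts.

In each case, a property of the original example is mistaken for a constant.

**Exercise**

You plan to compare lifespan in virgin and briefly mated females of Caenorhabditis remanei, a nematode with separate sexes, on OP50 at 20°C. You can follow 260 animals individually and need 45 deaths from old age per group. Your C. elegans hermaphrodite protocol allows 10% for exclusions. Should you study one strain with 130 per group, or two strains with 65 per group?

**Solution**

The exclusion allowance corresponds to the sucrose layer and the codon ranking. It was fitted to one system, and will make any other appear to behave likewise. Here it predicts about 58 usable deaths from 65 animals, so two strains seem affordable.

The analogies cannot give the direction of error, but a closer relative offers a clue. Among spermless C. elegans fog-2 females, vulval rupture can remove over half of virgins, possibly through oocyte retention, while wall desiccation is rare. A day's mating nearly abolishes rupture, but internal hatching can then remove half. Similar losses would leave you fewer than 30 deaths per group, and two underpowered comparisons.

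Laboratories disagree even about fog-2, and for C. remanei this is only a suspicion. Choose one strain, since 130 animals at 40–45% retention give about 55 deaths. Before committing, follow pilot groups of both treatments through their whole lives, record every loss by cause, and divide 45 by each retained fraction.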